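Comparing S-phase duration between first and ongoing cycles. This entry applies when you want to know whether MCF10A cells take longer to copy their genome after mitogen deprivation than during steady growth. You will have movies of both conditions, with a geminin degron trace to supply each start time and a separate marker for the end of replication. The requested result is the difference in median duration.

1. Check the start times against EdU before subtracting anything. Reporter onset marks APC/C-Cdh1 inactivation and roughly matches the start of synthesis during steady growth. After deprivation, median EdU becomes detectable about an hour later, so that gap could pass for extra replication time.
2. Film both conditions together with one onset definition, so that scoring cannot create a difference. While cells are entering S phase, end these check movies with 10 μM EdU for 15 minutes, then fix and stain.
3. Link cells to traces and plot median EdU by time since onset. Use over 50 cells per bin, a shared background criterion and replicates to distinguish a lag from noise.
4. If a lag appears, try adding your measured value to that condition's start times, because the hour itself is only a rough, thinly supported figure. The resulting duration is a population estimate of detectable synthesis, since replication might be under way slowly during the gap.
5. If EdU rises at onset in both conditions, compare the durations unchanged. Otherwise, report the uncorrected intervals as time from APC/C-Cdh1 inactivation to the end of replication.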